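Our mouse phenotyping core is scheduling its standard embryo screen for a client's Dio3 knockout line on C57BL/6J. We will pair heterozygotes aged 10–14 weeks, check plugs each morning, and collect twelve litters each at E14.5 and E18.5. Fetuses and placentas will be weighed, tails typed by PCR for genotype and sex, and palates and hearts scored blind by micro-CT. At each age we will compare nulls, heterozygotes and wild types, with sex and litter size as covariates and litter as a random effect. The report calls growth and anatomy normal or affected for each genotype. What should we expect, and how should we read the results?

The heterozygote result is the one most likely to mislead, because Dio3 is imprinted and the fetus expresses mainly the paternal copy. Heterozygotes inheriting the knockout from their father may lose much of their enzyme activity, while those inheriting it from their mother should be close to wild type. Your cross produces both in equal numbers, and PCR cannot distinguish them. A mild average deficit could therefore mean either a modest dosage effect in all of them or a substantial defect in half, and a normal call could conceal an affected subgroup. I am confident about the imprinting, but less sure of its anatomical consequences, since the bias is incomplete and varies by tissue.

The wild types need scrutiny as well, since every call rests on them. What would the screen show if the mutation disturbed the entire pregnancy? Dio3 clears thyroid hormone where mother and fetus meet, so a carrier dam or mutant neighbors could plausibly change the exposure of every fetus. Weights might then move together, and the report would call an affected litter normal. This is a risk rather than a prediction, but more intercross litters could never settle it.

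Run the intercross with concurrent, matched wild-type by wild-type matings from the same colony at both ages, and never pool the two sets of wild types. Analyze each age separately, with the dam as the replicate between crosses. Nulls may show the strongest growth, palate or heart changes, but read littermate differences only as the added effect of fetal genotype. Judge normality for every group, including intercross wild types, against the offspring of wild-type parents, and mark heterozygotes as having unresolved parental origin.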